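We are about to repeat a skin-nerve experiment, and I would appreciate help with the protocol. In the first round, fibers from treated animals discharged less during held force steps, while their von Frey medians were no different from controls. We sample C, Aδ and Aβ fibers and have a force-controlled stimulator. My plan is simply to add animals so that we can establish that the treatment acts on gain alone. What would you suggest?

Change the threshold measurement first. Each filament is typically 1.5 to 2.5 times stronger than the last, so even large groups can share a median despite a real shift.

1. Center the stimulator on the field's most sensitive point and deliver an unbroken, feedback-controlled ramp. Pilot a 10-second rise from 0 to 100 mN, going slower if spikes begin immediately. Use the final settings and the same tip throughout.
2. Read threshold from the force trace at the first evoked spike. It should approximate ramp rate × (spike latency − conduction delay). Score units that stay silent as beyond the maximum, bearing in mind that slow ramps may not suit rapidly adapting fibers.
3. Collect firing separately with 10-second holds spanning 2 to 150 mN.
4. Decide beforehand what threshold difference matters, and calculate a confidence interval within each fiber class. "Gain alone" requires that interval to exclude such a difference.
5. Subtract each fiber's threshold from the step forces and replot firing. A slope difference that survives supports reduced gain.

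The case for ramps is still indirect. Retaining filaments on the same units, analyzed separately, will let you test it.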